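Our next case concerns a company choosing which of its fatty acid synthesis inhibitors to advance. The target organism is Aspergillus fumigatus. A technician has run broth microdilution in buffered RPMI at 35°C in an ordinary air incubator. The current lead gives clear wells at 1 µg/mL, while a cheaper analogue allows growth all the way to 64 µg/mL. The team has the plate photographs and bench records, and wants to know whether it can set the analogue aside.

Before accepting a negative for this kind of compound, recall when one can mislead. In Cryptococcus neoformans, the 5% CO2 of host tissue remodels membranes, and testing in air can conceal the activity of drugs that disturb fatty acid or sterol synthesis. With that yeast, you would want plates in both atmospheres before deciding.

Now look at the organism here. It is A. fumigatus, whose susceptibility to such an inhibitor is not known to depend on CO2. The routine assay is the appropriate one, so we review it in the routine way.

First, confirm the medium. It should be RPMI 1640 with 165 mM MOPS at pH 7, without serum or other lipid supplements that could feed the fungus the very fatty acids you are trying to withhold.

Second, check the twofold dilution series. The analogue must have stayed dissolved, and the solvent concentration should be equal across wells.

Third, check the inoculum and timing. The standard mold procedure calls for about 4,000 to 50,000 conidia per milliliter, with Aspergillus read after 48 hours at 35°C.

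Fourth, inspect the controls. Drug-free wells should show good growth, uninoculated wells should be clear, and a reference drug should fall within its accepted range against the quality control strain.

Fifth, read the MIC as the lowest concentration that completely prevents visible growth, and make sure an independent run agrees. A difference of one dilution is ordinary variation.

Finally, compare the compounds. If those checks pass, report 1 µg/mL for the lead and greater than 64 µg/mL for the analogue, stating the conditions. That gap is far beyond the noise of the assay. The team can advance the lead and set the analogue aside for this organism, with no need for a second incubator.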